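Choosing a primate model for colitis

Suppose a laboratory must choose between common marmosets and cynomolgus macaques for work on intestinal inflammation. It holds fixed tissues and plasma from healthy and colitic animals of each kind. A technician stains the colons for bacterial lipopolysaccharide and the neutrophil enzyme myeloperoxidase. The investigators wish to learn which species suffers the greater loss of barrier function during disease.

Choosing the species with more staining assumes that both start from the same level. Primates need not do so. A healthy African green monkey, with sound epithelium, can stain like a rhesus macaque with chronic SIV infection, because the signal includes retained material and resident cells. That pattern cannot be assumed for other species, so each needs its own healthy baseline.

For every animal, take the mean of 100 × positive area / tissue area across 9–12 fields at 200×. Compare colitic with healthy animals of the same species, allowing for individual variation.

Two further observations establish whether an increase means leakage. The first is epithelial loss, measured on claudin-3 sections as 100 × damaged length / total length over three or four stitched stretches at 100×. The second is dissemination, detected by staining a distant lymph node for lipopolysaccharide and E. coli alongside the colon. Plasma lipopolysaccharide, soluble CD14 and intestinal fatty acid-binding protein provide corroboration.

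The better model of barrier failure is the one in which increased staining, breaks and dissemination occur together.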